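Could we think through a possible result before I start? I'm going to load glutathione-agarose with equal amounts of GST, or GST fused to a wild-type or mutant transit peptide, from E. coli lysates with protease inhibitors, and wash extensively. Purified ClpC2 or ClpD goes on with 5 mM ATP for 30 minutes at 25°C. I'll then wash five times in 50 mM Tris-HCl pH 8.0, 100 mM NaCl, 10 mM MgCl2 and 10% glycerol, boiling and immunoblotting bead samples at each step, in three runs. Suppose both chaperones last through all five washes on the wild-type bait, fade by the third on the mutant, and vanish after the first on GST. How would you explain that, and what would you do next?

Immediate loss from GST sets the background, so longer retention reflects the peptide. Could the mutant bait itself be disappearing? All three baits share the same anchor, the washes contain no glutathione, and lysate proteases were inhibited and largely washed away, so selective loss over a few washes is unlikely. Equal starting loads make the comparison fair, although washing reports dissociation more directly than affinity.

I'd conclude that both chaperones recognise the transit peptide, and that the mutation weakens their grip without abolishing it. Next, quantify the signal remaining at each wash, then titrate free wild-type and mutant peptides as competitors, expecting the wild type to compete at lower concentrations.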